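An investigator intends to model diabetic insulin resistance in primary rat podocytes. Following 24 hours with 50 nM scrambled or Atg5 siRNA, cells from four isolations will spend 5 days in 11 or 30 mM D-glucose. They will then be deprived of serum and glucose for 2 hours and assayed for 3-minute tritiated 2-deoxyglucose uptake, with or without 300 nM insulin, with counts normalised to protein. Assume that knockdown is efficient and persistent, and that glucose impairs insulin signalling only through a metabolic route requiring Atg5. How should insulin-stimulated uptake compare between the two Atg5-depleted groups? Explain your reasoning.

Efficient, persistent knockdown removes the only stipulated route from glucose to impaired insulin signalling. A difference between the depleted groups would therefore need some other part of the treatment to affect uptake unequally.

The extra glucose is also an osmolyte, and hypertonicity can blunt insulin responses. Here it adds 19 mOsm to roughly 300, about 6%, whereas pronounced osmotic inhibition generally involves increases of a hundred or more. Glucose also enters the cells, which have five days to adjust their volume and then spend two hours in the same glucose-free medium. An appreciable osmotic effect is unlikely, and the stated assumption excludes one on signalling.

Leftover glucose could compete with the tracer, but the medium change and two-hour deprivation should clear free sugar from both groups. Deprivation itself can raise basal transport and stress cells that lack autophagy, although both groups share that handling. They also share the siRNA, transfection reagent and 300 nM insulin, which is enough to engage IGF-1 receptors as well. These factors could alter the size of the response in both, with little reason to separate them. Three minutes of uptake should stay close to the initial rate.

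Protein normalisation could mislead if high glucose enlarged the cells without adding transporters. Any such shift is likely to be modest, and it would affect basal and stimulated wells alike, cancelling in the fold response to insulin.

Insulin-stimulated uptake should therefore be about the same in Atg5-depleted cells from 11 and 30 mM glucose, while scrambled cells should show a blunted response at 30 mM. The depleted groups need not match scrambled cells at 11 mM, because Atg5 loss may itself reduce insulin responsiveness. The prediction is that high glucose causes no further impairment once Atg5 is depleted.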